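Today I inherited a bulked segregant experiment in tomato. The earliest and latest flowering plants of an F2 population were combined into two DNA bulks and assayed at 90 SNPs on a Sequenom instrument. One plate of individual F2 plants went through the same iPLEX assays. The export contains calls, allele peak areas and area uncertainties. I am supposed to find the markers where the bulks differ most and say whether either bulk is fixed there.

An allele that is absent from a well often still receives a small peak area. That is as true in my mapping design as in parentage work, and it matters more in weak wells. With raw ratios, two equally fixed bulks could look different just because one amplified poorly.

My first move is therefore to take each area minus its own uncertainty, calling the results x for A and y for B. I will exclude wells totalling less than about 3, raise remaining negatives to zero, and use p = atan2(y, x)/(π/2) in radians. The F2 plate lets me see whether homozygotes draw together while heterozygotes stay put. I need that check, since a clean panel may gain little.

The same plate supplies each marker's AA, AB and BB means. I will treat those as frequencies 0, 0.5 and 1, read the bulks off the two connecting lines, and clamp anything beyond. Centring only the heterozygotes would leave compressed markers understating the difference between bulks.

Where a bulk looks fixed, I will type its members, in case subtraction removed a weak real allele.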